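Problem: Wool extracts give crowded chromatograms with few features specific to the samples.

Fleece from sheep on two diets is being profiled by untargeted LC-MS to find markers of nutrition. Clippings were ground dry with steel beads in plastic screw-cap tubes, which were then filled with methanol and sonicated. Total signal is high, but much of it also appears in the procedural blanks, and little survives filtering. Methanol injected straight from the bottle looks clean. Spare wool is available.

Likely cause: The beads scratched the tubes, and methanol drew contaminants from the damaged plastic. Premium tubes are also affected. Filtering deletes false features, but it cannot recover wool compounds whose ionization was suppressed.

Remedy: Prepare fresh wool, and get the powder out of the grinding tube while it is still dry. Step 4 matters most.

1. Rinse grinding tubes three times with methanol. Wash beads three times with water and three times with isopropanol. Let everything dry completely.
2. Vacuum-dry washed wool to constant mass, allowing about five hours, because hidden moisture distorts weights.
3. Grind dry snippets with three beads for about 30 seconds.
4. Tip the powder into a clean, tared tube, leave the beads behind, and record the mass. Do not scrape or rinse out the remainder.
5. Add 1 mL of methanol and sonicate for one hour in an ice bath.
6. Centrifuge until clear and move a fixed volume of supernatant to another clean tube.
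7. Evaporate under vacuum at room temperature, redissolve in 100 µL of 1:1 acetonitrile and water, and load into a glass insert.
8. Divide each intensity by the mass from step 4, which corrects for powder left behind.
9. Discard features below three times their intensity in blanks taken through every step, including grinding and a mock transfer.

Tuning: Use the shortest grinding time at which filtered feature counts plateau. With a pooled extract, find the injection volume giving the most features with little saturation.

Verification: Support for this remedy is thin, so compare feature counts and total signal between transferred blanks and blanks extracted in their grinding tubes. Inspect the wool spectra for polymer series too, since empty tubes may wear differently and plastic debris can follow the powder.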